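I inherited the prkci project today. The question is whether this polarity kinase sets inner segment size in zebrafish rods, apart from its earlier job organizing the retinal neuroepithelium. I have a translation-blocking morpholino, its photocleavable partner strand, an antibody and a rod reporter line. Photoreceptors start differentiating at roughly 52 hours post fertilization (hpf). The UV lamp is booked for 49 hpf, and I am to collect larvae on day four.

I need the kinase gone by 52 hpf, and the lamp only starts that process. The freed morpholino has to find its message, and then the old protein has to turn over. Three hours would probably leave normal rods whatever the gene does, and even ten may not help. I should allow about 22, so I will rebook for 52 − 22 = 30 hpf.

That feels early, with layering still ahead, but the lingering kinase should largely cover it. The lag is not well measured, so I will compare 24, 30, 36 and 42 hpf and take the latest that clearly affects rods in an orderly retina. I will also use the antibody at 52 hpf before believing any lack of effect.

First I must anneal the strands at about 1:1 and check that light at 5 hpf mimics ordinary knockdown. Some injected siblings will stay dark throughout to expose leakage. I could lose half the rods or more, so I will record their numbers along with their shapes.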